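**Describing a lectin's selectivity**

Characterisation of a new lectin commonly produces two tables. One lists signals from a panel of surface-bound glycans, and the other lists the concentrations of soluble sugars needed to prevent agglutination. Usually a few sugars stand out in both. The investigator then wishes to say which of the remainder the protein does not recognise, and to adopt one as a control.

Surface signals arise from sugars usually anchored through the anomeric carbon, while inhibition values arise from displacing a reporter. Neither reveals a separate pocket that encloses the anomeric hydroxyl, so a sugar negative in both tables may bind as firmly as the principal ligand.

Before declaring it inert, titrate the free sugar into the lectin by isothermal calorimetry, with the principal ligand for comparison. Subtract dilution heats, fit the dissociation constant Kd, and verify flat results at a second temperature. Accept a control only if its occupancy, [sugar]/(Kd + [sugar]), is negligible at the highest concentration used.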